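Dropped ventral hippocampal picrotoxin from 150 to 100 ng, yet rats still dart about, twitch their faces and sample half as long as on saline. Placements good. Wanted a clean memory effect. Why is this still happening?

Most likely 100 ng is still causing seizure activity. Though called subconvulsive, both doses can produce seizure signs and reduce sampling at this site, even with good placements and no added stress. Ventral hippocampal disinhibition itself drives hyperactivity, which may compete with sampling, but facial twitching is an early limbic seizure sign. Pause dosing and speak to your vet.

1. The dose is probably still too high. Tolerance varies between labs, so pilot 25, 50 and 75 ng in naive rats, watching for at least 30 minutes and stopping at any twitching or wet dog shakes.
2. Earlier infusions may have kindled these rats. Suspect this if signs worsened across sessions or naive rats tolerate more.
3. The stock may be too strong, so remake it from a fresh weighing.

Halved sampling confounds any memory deficit. At a dose free of seizure signs, let each rat accumulate a fixed 30 seconds of exploration, ideally checking for discharges by hippocampal recording. If hyperactivity persists, infuse straight after sampling and test at 24 hours, accepting that this tests consolidation.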